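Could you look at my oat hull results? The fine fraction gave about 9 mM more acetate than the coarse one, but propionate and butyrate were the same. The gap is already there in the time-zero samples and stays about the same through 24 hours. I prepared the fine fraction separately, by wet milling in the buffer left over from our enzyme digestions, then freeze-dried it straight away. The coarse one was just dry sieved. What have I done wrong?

You've almost certainly carried acetate in with the milling buffer. Enzyme digestions often use sodium acetate, which stays behind on freeze-drying. A gap that is present at time zero, stays constant and involves only acetate fits that very well. At 1% substrate, just 9 mL of 100 mM buffer dried onto each gram would explain it.

1. Check the buffer recipe, then shake each fraction in water at your usual loading, spin, filter and run the GC. The fine fraction should show about 9 mM extra acetate without any inoculum. If the recipe contains no acetate, run the leftover buffer too, as it may have grown something in storage.
2. Rescue the existing data by subtracting each bottle's time-zero value, then the change in the blank. From your description, the fractions produced about the same amount of SCFA. Treat that as provisional, because the salt could make up around 7% of the fine powder's weight, so those bottles received less hull.
3. For the repeat, dry mill the fine fraction from the same coarse material. If you need wet milling, use water, and soak and freeze-dry the coarse fraction alongside it.

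If material is short, wash both fractions three times in water, redry them and confirm that the acetate has gone. Washing also removes soluble carbohydrate, so treat both identically.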